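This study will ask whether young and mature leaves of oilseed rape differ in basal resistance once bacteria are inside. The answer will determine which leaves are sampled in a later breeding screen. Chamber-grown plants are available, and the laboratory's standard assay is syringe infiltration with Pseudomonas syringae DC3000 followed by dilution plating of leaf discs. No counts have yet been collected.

Run an existing coronatine-deficient strain alongside wild-type DC3000, and designate the mutant's age contrast as the primary outcome. In Arabidopsis, the wild type can multiply equally at both ages although young leaves permit more mutant growth. Coronatine probably conceals the difference by weakening salicylic acid defenses, an action that infiltration does not prevent. The standard assay alone could thus wrongly suggest equal resistance.

**Pilot.** Support differs among laboratories, and the pattern may not extend to oilseed rape. Check first that both strains grow measurably, then estimate their age contrasts and variability to set replication.

**Material.** Obtain both ages from the same plants. Confirm that over half of each young blade is still dividing. Mature leaves must have reached full size and show no senescence.

**Inoculation.** Begin with the Arabidopsis dose, OD600 0.0002 in 10 mM MgCl₂, adjusting it if the pilot requires. Day-zero counts must agree across groups.

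**Sampling.** Harvest at 48 hours. Plan on eight samples per combination of age and strain, pooling four discs from different leaves per sample, in each of three independent experiments.

**Analysis.** Model log₁₀ CFU/cm² using age, strain and their interaction, blocking by experiment. Report the interaction test and each strain's young-minus-mature difference with a 95% confidence interval.

**Supporting assay.** Measure PR1 transcripts in uninfected leaves 24 hours after spraying water or 50 µM benzothiadiazole. A larger response in mature leaves would support a difference in salicylic acid responsiveness without proving the mechanism.

**Decisions.** A positive mutant contrast with a wild-type contrast near zero will indicate masking, and the screen must then control leaf age. Positive contrasts with both strains will show an age effect that remains visible despite full virulence. Describe resistance as similar only if the mutant's interval also excludes a meaningful difference. For questions about susceptibility to DC3000 itself, use the wild-type counts.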